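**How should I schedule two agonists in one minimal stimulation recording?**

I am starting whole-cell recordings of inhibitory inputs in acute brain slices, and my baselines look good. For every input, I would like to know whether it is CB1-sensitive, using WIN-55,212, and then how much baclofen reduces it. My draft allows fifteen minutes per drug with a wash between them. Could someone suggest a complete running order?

Cut the WIN application to two minutes and run the bath fast. WIN is lipophilic, so after fifteen minutes you are unlikely to get your baseline back. Rescuing it with an antagonist means testing baclofen with CB1 receptors blocked. You only need a detectable dip, and that can reverse unaided, probably because little drug has soaked in.

1. Use submerged 300 µm slices at about 32 °C and **10-12 ml/min**, with ionotropic glutamate blockers. Collect 5 minutes of baseline, stimulating just above threshold at 0.1 Hz.
2. Run in **1 µM WIN for 2 minutes**, then switch it off. Sensitive inputs drop by something like 40%, with plenty of spread. You will have few sweeps, so pool them, keep the failures, and compare against baseline blocks of matching length.
3. **Wash for about 5 minutes with no CB1 antagonist.** Move on only when the mean stays inside its baseline range. If it does not, wait longer or drop the cell.
4. Give 10 µM baclofen for 5 minutes and analyze minutes 3-5. With potassium-based internal at −65 mV, look for roughly 90 pA of outward current as a delivery check.
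5. Swap baclofen for 5 µM CGP55845. If the IPSC returns, rundown is unlikely.
6. To identify WIN-insensitive inputs positively, end with the M2 agonist arecaidine but-2-ynyl ester tosylate at 10 µM. Putative parvalbumin inputs shrink by about half.

The washout evidence is narrow, so stick to that duration and flow. Pilot the recovery if you use slower perfusion, cooler or thicker slices, an interface chamber, or longer or repeated pulses. Should it fail, put WIN last or classify with depolarization-induced suppression of inhibition.

Don't report the dip as maximal CB1 inhibition. Also, a recovered IPSC cannot rule out some bound WIN, so run controls with baclofen first if receptor interactions would affect your conclusion.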